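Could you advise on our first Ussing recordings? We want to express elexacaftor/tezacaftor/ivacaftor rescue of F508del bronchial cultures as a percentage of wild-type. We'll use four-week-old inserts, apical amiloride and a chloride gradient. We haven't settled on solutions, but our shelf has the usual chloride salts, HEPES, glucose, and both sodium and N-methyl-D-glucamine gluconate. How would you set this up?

People usually worry first about sodium channel current obscuring CFTR, but your amiloride deals with that.

I'd think harder about building a bath from the bare essentials. Cells can look healthy in one while lacking something that a particular response draws on. In retinal pigment cells, a light-induced rise in nitric oxide signal appears with pyruvate and disappears in unsupplemented buffer. Your equivalent is phosphate, though it probably works quite differently, by helping mutant channels open. Anything mixed from that shelf would undersell the treatment.

Phosphate-free solutions depress rescued F508del current but leave wild-type intact, so even the percentage comes out low. Put 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄ on both sides, counting their potassium against your KCl. Choose sodium gluconate for the gradient, because the enhancement needs apical sodium. Store calcium and phosphate separately, set pH 7.4 at 37°C after mixing, and look for precipitate. Then measure CFTRinh-172-sensitive current from treated, vehicle and wild-type inserts in those same solutions.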